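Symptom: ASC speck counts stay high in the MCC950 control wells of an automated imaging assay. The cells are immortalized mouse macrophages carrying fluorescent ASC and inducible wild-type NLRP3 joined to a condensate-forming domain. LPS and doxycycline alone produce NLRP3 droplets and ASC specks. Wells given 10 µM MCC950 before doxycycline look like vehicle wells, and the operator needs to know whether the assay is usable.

Likely cause: Clustering that activates NLRP3 without a trigger can also make it resistant to MCC950, probably by loosening the closed NACHT conformation that the drug stabilizes. Earlier dosing will not fix this, and it does not mean that NACHT is bypassed.

Action:

1. Verify the stock on nigericin-stimulated wild-type NLRP3 and on trigger-free R258W.
2. Titrate oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM), CY-09 (1.5–6 µM) and G5 (0.3–1.25 µM), starting 30 minutes before LPS and doxycycline. Count specks and sample IL-1β about 11 hours later.
3. Calculate 100 × treated/vehicle within each construct. Use only doses that spare a trimerized pyrin domain, which signals without NACHT.
4. Disable ATP binding in the fusion with a Walker A mutation.

If the other inhibitors work and the mutation abolishes activity, the assay reports NACHT-dependent signaling, and one of those compounds can serve as the plate control. If nothing suppresses it, suspect that the tag merely gathers pyrin domains. Evidence for this resistance is limited to a few mouse fusions, so run these checks for each new line.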